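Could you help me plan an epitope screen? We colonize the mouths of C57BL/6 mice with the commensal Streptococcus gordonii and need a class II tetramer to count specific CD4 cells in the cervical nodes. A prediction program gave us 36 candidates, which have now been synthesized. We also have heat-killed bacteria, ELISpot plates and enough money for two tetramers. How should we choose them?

Most people would first inject the bacteria and recall with each peptide. That may find a strongly dominant epitope, but it can miss one whose tetramer would work after oral colonization. The response is probably divided among so many epitopes that each gives only a handful of spots. You should expand the cells by peptide immunization, then ask whether they recognize whole killed bacteria.

Start by sorting the candidates into four pools of nine. Give priority to abundant surface or secreted proteins, and put cleaved signal peptides and peptides with a strong second binding register last. Inject each group subcutaneously with one pool, using 100 µg per peptide plus 25 µg LPS in incomplete Freund's adjuvant. A fifth group receives only adjuvant.

Twelve days later, purify CD4 cells from the spleen and draining nodes. Each well gets 500,000 of them and 300,000 irradiated naive splenocytes. Set up separate wells for subpools of three at 25 µg/mL per peptide, killed bacteria, no antigen, an irrelevant peptide and ConA. Titrate the bacteria around 10⁸, choosing the dose that best separates immunized mice from controls. Read IFN-γ at about 46 hours, since IL-17A alone can miss useful epitopes.

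After subtracting no-antigen counts, advance only where both peptide and bacterial recall exceed the matching adjuvant-only responses. Do not rank by peptide spots, because a potent peptide may never be presented from the bacterium. Immunize fresh mice with promising subpools, and resolve the finalists with one peptide per group.

Expect most candidates to drop out, and order tetramers for two that pass. Colonize mice orally, magnetically enrich tetramer binders from cervical nodes, and look for more CD44-high CD4 cells than in sham-treated animals, with minimal CD8 staining. This check is essential, because the screen has narrow supporting evidence and shows only presentation from cultured bacteria.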